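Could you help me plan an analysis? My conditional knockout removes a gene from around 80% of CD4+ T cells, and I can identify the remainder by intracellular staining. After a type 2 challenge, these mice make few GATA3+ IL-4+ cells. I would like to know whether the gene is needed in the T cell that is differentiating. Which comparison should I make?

Most people would first compare deleted and undeleted cells within each mouse. However, both rely on IL-4 from fellow responders, so both can fail even when the gene acts intrinsically. If your undeleted cells trail those of equally challenged control mice, a tie settles nothing.

Instead, reconstitute irradiated hosts with equal parts congenically marked wild-type and mutant marrow, making about 60% of donor T cells competent. Allow at least eight weeks, challenge, and compare donors within each animal. Mutants that fail while wild-type neighbors respond have an intrinsic defect. Should both fail, increase the wild-type share.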